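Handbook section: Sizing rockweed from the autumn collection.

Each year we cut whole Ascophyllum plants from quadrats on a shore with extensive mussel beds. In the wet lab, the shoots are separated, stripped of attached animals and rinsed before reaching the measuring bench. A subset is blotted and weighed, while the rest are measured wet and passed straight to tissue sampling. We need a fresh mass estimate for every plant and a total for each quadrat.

Mussels interfere when tagged plants must be remeasured in place. Shells enlarge the bundle, and undoing the byssus threads damages the individuals under observation, which justifies a less precise girth taken 2–3 cm above the holdfast. Our plants are already harvested and cleaned when measured, so the standard predictor applies.

1. Treat everything from one holdfast as one plant, so that weighed and unweighed specimens are defined alike.
2. Record length (L) from the holdfast to the farthest tip, laying the plant straight to avoid a short reading.
3. Bundle the shoots and record maximum circumference (C), because this is the girth that best predicts the mass of clean plants. Keep tension steady, since squaring roughly doubles a small percentage error.
4. Fit ln(mass) = a + b ln(L × C²) to the weighed subset. Include the full size range to avoid extrapolating.
5. Predict the remaining masses with a bias correction, because simple back-transformation underestimates the mean.
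6. Add the masses within each quadrat to obtain its total.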